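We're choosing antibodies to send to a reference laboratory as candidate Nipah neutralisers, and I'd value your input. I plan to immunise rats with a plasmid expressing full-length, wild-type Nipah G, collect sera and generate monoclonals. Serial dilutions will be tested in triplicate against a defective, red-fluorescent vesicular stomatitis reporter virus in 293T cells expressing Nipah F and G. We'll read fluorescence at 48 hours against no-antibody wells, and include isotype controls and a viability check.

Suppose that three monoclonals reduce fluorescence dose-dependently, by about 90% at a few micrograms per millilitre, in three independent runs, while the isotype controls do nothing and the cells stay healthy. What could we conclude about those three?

Let's begin with the amounts. Antibody at 3 μg/mL is about 20 nM, or roughly 10¹² molecules in 100 μL. If we have 50,000 cells carrying roughly 10⁵–10⁶ G molecules each, that is at most about 5 × 10¹⁰ targets. Antibody is in at least twentyfold excess and is stable over 48 hours, so depletion shouldn't distort the result much.

Next, what are we blocking? The defective reporter needs the cells' F and G to spread, and a round takes roughly 8–12 hours, so we have time for several. If the starting stock carries VSV-G, its first round escapes the antibody and leaves a floor, which could explain some of the remaining 10%. Partial inhibition also compounds across rounds, and blocked cell fusion contributes, so 90% here needn't mean 90% per entry event. That affects the potency we quote, but it still requires interference with Nipah glycoprotein function. Inactive isotypes and healthy cells make a nonspecific effect unlikely.

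Could DNA immunisation have shown the rats the wrong shape of G? Full-length, wild-type G is folded, glycosylated and assembled in mammalian membranes, much as it is during infection. Some misfolded protein may elicit useless antibodies, but we have selected these three for blocking G that is actually working with F. For them to fail on that account, their epitopes would have to be present on functional G here yet absent from virions. Differences in packing or density could shift potency, but are unlikely to abolish it for all three.

We can conclude that all three are specific, reproducible inhibitors of Nipah glycoprotein-mediated infection and are likely to neutralise authentic virus carrying a matching G. We should send all three with their full curves and the G sequence used. The reference laboratory will establish their live-virus potency, which may differ from ours, while protection in animals remains a separate question.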